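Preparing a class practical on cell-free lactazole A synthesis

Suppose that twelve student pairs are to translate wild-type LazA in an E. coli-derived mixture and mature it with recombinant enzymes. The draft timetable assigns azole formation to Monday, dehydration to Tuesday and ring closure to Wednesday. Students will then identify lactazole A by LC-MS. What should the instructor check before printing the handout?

The peaks students see record how many serines were dehydrated in the finished macrocycle, and that number depends on when the enzymes go in. On this timetable, LazDEF installs the azoles, and LazBF then dehydrates all five free serines in most of the peptide. These include Ser4, which the natural compound retains. Wednesday's LazC therefore gives mainly Dha4-lactazole, 18 Da too light.

Merging the last two sessions produces Ser10-lactazole, which is short of one dehydration and 18 Da too heavy. Competition between cyclization and dehydration is one possible reason, and sluggish reaction of Ser10 beside a finished oxazole is another.

The remedy is to start every enzyme at once, which leaves under 1% of these products.

1. Prepare a mix in 50 mM Tris, pH 8.0, with 10 mM MgCl2, 1 mM DTT and 5 mM ATP.
2. Include LazB, LazC and LazF at 2 µM each, and LazD and LazE at 1 µM each.
3. Include 10 µM Streptomyces tRNA-Glu and 1 µM Streptomyces glutamyl-tRNA synthetase, which LazB depends on.
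4. Have each pair add 12.5 µL of this mix to 2.5 µL of translation product.
5. Leave the tubes at 25 °C for about 16 hours.
6. Have students plot the doubly charged ions at m/z 701.20 for lactazole A, 692.20 for Dha4-lactazole and 710.20 for Ser10-lactazole.
7. Count a preparation as successful when the first ion matches an authentic standard in retention time and MS/MS fragments, and the other two are negligible.

If a pair finds a large peak at either flanking mass, first ask whether anything was pipetted late. Rewrite the handout around one overnight reaction, and use the following session for analysis.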